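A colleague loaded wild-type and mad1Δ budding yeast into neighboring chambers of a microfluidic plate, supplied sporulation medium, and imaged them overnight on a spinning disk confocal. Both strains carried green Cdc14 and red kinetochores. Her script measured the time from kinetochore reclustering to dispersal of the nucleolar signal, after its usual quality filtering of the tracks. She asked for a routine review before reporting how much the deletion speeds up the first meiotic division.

The imaging is suitable, but the endpoint needs replacing. Cells without Mad1 or Mad2 frequently release Cdc14 while their kinetochores are still in one cluster, so this script can call anaphase prematurely and overstate the acceleration. Faster acquisition cannot repair that.

She should repeat the run with Rec8-GFP as the green marker and detect the start of its sharp, sustained decline. Some signal will stay near centromeres until meiosis II. She should calibrate the cutoff against poleward movement in each strain, then apply a single rule to every chamber.

The script also needs a timestamp for kinetochore splitting. It should output reclustering to splitting, splitting to Rec8 loss, and their sum, because a slow first stage can offset the mutant's brief metaphase.

The existing movies remain useful. She should restore any tracks filtered out for unexpected event order, since dropping them removes the affected mutants, and plot release time minus splitting time. Values below zero identify reversals. Finally, a mad3Δ chamber, where order is preserved, would help show which effects reflect checkpoint loss.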